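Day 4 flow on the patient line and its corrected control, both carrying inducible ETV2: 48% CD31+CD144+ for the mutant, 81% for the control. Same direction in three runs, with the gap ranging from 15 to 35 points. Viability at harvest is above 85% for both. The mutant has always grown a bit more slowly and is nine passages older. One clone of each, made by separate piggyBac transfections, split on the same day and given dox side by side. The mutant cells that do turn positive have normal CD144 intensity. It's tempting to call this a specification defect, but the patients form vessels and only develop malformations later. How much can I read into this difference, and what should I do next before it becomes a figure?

You can say that this mutant clone converts less efficiently, but not yet that the mutation is responsible. My best bet is a clone effect, since separate piggyBac transfections give different copy numbers, insertion sites and silencing. Three runs of one pair are still one comparison, and normal CD144 intensity fits a subset of cells never inducing properly.

First, stain for ETV2 after 24 hours of dox, comparing both the positive fraction and intensity, and measure copy number by ddPCR. If the mutant expresses less, titrate dox (roughly 0.1 to 2 µg/mL) and compare at matched ETV2. If expression already matches, equalize density at induction, as slower growth could explain the variable gap. If you induce with dox alone, start both nearly confluent and try plain DMEM/F12, since mTeSR and especially Advanced DMEM/F12 can lower purity, partly through their insulin. Add a day 6 harvest with absolute counts to distinguish delay from failure. Check both karyotypes, including 20q11.21 gain, and use closer passages if you can.

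For the figure, I'd want three independent clones per genotype, or fresh polyclonal pools as a quicker test, each differentiated three times. Matched AAVS1 knock-ins or ETV2 mRNA are the fallback if expression stays uneven.

If the gap survives, confirm it with growth factor differentiation, because forced ETV2 bypasses normal specification. The patients' history doesn't exclude a partial defect, but it makes sprouting, flow responses and vessel stability in purified CD144+ cells the more promising place to look.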